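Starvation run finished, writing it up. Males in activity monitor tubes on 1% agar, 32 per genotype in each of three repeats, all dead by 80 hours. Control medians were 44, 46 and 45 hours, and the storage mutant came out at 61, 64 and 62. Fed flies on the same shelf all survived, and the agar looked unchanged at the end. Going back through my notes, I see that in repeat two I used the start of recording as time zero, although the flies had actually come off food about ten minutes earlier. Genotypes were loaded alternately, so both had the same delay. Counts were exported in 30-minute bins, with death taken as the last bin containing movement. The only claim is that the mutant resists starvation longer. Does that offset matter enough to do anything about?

No, the offset doesn't affect your conclusion. Ten minutes is a third of one bin, against a difference of 17 to 18 hours in all three repeats. Both genotypes also shared the delay, so their difference and the log-rank test within that repeat are unchanged.

There is no need to rerun or reanalyze anything. For completeness, you could put this in the methods: "In one repeat, time zero was the start of recording, approximately 10 minutes after food removal for both genotypes." Go ahead and write up the mutant as more starvation resistant.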